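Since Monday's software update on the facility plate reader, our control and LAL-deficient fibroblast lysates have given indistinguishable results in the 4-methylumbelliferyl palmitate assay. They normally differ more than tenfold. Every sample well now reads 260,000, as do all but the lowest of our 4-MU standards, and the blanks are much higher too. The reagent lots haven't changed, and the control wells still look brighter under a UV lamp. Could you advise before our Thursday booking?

Your detector is almost certainly saturating, most likely because the update reset the gain. Identical readings of 260,000 across samples and standards mean you've hit the reader's ceiling, and higher gain also explains the raised blanks. The difference under the UV lamp suggests the assay itself still works.

Before Thursday, ask the facility to compare the settings in a pre-update results file with the current protocol. Look first at gain or PMT voltage, including whether automatic adjustment is now using a blank or dim well. If that matches, check the wavelengths, which should be about 360 nm excitation and 450 nm emission unless your method specifies otherwise. Then check bandwidths, flash number or integration time, attenuation and top versus bottom reading.

If you can borrow ten minutes on the reader, take a blank and a fresh 4-MU series in your usual final buffer and volume. Restore the old gain, or adjust it until the top standard reads about 80% of the maximum, roughly 200,000. You should get a linear curve and low blanks. On Thursday, make sure your brightest control falls within that curve and the tenfold difference is back, then save the protocol under a new name with the gain fixed.

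If lowering the gain changes nothing, have the facility check that the software is applying the setting and exporting raw values, and contact the manufacturer if necessary. Meanwhile, use another reader, or dilute the stopped reactions, blanks and standards equally in the same final buffer, trying 1:10 and 1:100.

The saturated readings can't be rescued by calculation, so exclude them. If you still have the stopped plates and they were kept sealed, cold and dark, rereading them is a useful check, but repeat anything you intend to report because background hydrolysis continues. Ask the facility to warn other users too, since their protocols may also have changed.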